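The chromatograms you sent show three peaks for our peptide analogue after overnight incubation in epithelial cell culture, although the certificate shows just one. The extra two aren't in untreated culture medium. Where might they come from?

Most likely they are breakdown products of your analogue, made by peptidases on the cells or in any serum in the medium. Two peaks could be the two pieces from one cut, or successive trimming from one end. The certificate only describes the material before incubation, using the supplier's method.

There are three other possibilities worth considering:

- The peptide may have changed chemically overnight at 37°C. Depending on its residues, it could oxidise, deamidate, isomerise or form disulfides. Fresh solutions and shorter exposure limit this.
- The peaks may have come in with the dose, as vehicle components, storage products or impurities that the supplier's method didn't resolve. A freshly dissolved vial and fresh vehicle would check that.
- The cells may have released something in response to treatment, which untreated medium wouldn't show. This matters mainly if detection was by UV.

The quickest test is LC-MS on the samples you already have, alongside the dosing stock. Masses matching pieces of the parent indicate cleavage, and if the two neutral masses add up to the parent plus 18 Da, you have a single cut. A gain of 16 Da suggests oxidation, a gain of 0.98 Da deamidation, and an unchanged mass an isomer.

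To locate the source, even without MS, incubate the peptide in serum-free medium, complete medium, cell-free conditioned medium and with cells, plus a vehicle-only culture. Sample at 0, 2, 6 and 24 hours. Peaks at time zero implicate the stock or sample preparation, while growth in serum-free medium alone suggests chemical instability. Otherwise, the first condition in that series to produce them points to serum, secreted enzymes or the cells themselves. Quench immediately, for example with three volumes of cold acidified acetonitrile, so digestion doesn't continue in the vial.

If it is cleavage, reduce the serum, refresh the dose or protect the cut site in the next analogue. Measure how much parent remains too, because any overnight activity could partly belong to the products.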